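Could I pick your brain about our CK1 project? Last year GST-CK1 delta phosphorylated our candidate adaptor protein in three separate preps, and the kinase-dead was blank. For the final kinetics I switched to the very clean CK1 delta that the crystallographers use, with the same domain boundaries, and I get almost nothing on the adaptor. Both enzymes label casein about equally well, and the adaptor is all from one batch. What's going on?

My best bet is the GST tag. A fusion can label proteins the untagged kinase doesn't, and repeat preps, casein and kinase-dead controls all miss this. The mechanism is uncertain: GST might alter conformation, strengthen adaptor binding by dimerising or bring along a contaminant.

Cleave half of one prep, remove the GST and protease, and check it on a gel. Compare equimolar cut, mock-treated and crystallography enzyme on both substrates within the linear range. If cleavage abolishes only adaptor labelling, report last year's activity as dependent on the tagged preparation. Pursue kinetics only if untagged enzyme works at higher concentrations, and test the phosphorylation in cells.

Otherwise, I'd check these:

- The enzymes may differ in autophosphorylation, which can alter substrate preference. Treat both with lambda phosphatase, then remove it and retest.
- Your preps, if eukaryotic, may contain a priming kinase whose own labelling is too faint to see. Adding your kinase-dead prep to the clean enzyme should then restore the signal.
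- Their stock may carry salt or sulfate that weakens adaptor binding, so exchange the buffer.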